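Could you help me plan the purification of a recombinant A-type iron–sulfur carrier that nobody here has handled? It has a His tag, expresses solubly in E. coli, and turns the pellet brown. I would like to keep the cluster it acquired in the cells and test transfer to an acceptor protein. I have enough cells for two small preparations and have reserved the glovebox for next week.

Use the glovebox for just one of those preparations, and do the other in air with the same cells, buffers and temperature. Excluding oxygen can cost you a protein. Mouse ISCA2 does well anaerobically, but tagged mouse ISCA1 can precipitate that way and yet purify in air with a nearly complete, transferable cluster. Findings differ from lab to lab, so let your own comparison decide.

1. Record both UV-visible spectra before considering yield. Air can leave a protein loaded while changing the kind of cluster or where it binds. Resolve doubtful cases by resonance Raman or Mössbauer spectroscopy.
2. Should the spectra differ, suspect oxygen and use the glovebox, even if it yields less.
3. Should they match, measure iron and sulfide per monomer and call the smaller number occupancy. Assuming one [2Fe–2S] per dimer, pick the larger value of soluble monomer (in moles) × occupancy / 2.
4. Should only air succeed, compare Mössbauer spectra of intact ⁵⁷Fe-labeled cells with and without induction to check the cluster type formed in E. coli.

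Whichever route wins, measure transfer anaerobically.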